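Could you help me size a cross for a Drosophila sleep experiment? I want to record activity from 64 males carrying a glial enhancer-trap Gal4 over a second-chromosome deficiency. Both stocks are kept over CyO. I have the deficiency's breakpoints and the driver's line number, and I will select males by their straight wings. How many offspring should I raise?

Most people would take one third as straight-winged, halve that for males, and raise 384. That assumes the driver is harmless over your deficiency, but an insertion chromosome can behave as a mutant. The ovarian driver 109-30-Gal4, inserted in *sickie*, fails to complement lethal sick^NP0608, leaving few or no adults with both. That failure is only briefly reported, and your pair needs its own check.

First, find your driver's host gene and compare its position with the breakpoints. If the line is unmapped, splinkerette PCR is a workable way to locate it.

Then, most importantly, make a small cross of the two stocks and count wing classes. With full viability, the chance of no straight wings among n adults is (2/3)^n, so score enough to make that small. Examine the flies too, since normal numbers don't guarantee normal health.

If about one third are straight-winged, use 384 as your baseline. If the fraction f is clearly lower and the survivors are healthy, raise about 128/f. If there are none, redesign before booking the monitors.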